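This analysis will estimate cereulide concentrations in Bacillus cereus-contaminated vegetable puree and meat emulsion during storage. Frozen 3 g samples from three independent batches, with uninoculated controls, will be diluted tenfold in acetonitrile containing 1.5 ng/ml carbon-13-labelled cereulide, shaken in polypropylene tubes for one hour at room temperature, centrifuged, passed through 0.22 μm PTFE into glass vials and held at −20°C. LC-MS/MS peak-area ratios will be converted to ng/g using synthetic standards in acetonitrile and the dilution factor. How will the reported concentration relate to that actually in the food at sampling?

Cereulide is very hydrophobic, so in food it sits mainly on bacterial cells, fat and other solids. Extracting the whole sample includes all these pools. Freezing stops production, and this cyclic molecule resists heat, acid and proteases, so little should form or disappear after sampling.

The main risk is incomplete extraction, because labelled cereulide added in the solvent cannot correct for material that never leaves the food. However, roughly 90% acetonitrile disrupts membranes, precipitates protein and dissolves cereulide well, and an hour is ample for dispersed puree or emulsion. Undissolved meat fat could retain some, but its volume is small beside the solvent, and the label partitions into it too. A substantial shortfall would require persistent, unpenetrated lumps.

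Further losses could occur on the pellet, polypropylene, PTFE or glass. Adsorption is weak in so much organic solvent, and both forms are by then mixed. Even losing half would leave their ratio unchanged. The same holds for fat separating at −20°C, evaporation and ion suppression.

The final conversion requires consistent accounting for the label. Adding 27 ml of solvent supplies 40.5 ng, or 13.5 ng per gram of food. Treating this as 15 ng/g would overstate results by about 11%, a small and avoidable error.

The reported concentration should therefore closely match the total cereulide in either food at sampling, within ordinary analytical uncertainty of roughly 10–20% when above the quantification limit. No substantial underestimate is expected, and no additional recovery correction is needed.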